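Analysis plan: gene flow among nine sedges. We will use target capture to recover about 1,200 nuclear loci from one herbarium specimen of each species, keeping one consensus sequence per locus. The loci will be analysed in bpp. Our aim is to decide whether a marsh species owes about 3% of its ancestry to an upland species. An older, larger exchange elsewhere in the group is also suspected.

We will not rest this decision on the donor, the recipient and one relative. With single sequences, decisive support for a small contribution can come and go as species and other gene-flow events enter the model. This is established for one weak event in Drosophila coding data, and our capture design also supplies only one sequence per species.

Loci will be divided at random into halves, with priors held constant. On the first half we will fit three, five and all nine species. Both larger sets will contain the lineages involved in the older exchange and will be fitted with and without it. A Bayes factor above 100 will count as support, 0.01 or below as rejection, and anything else as inconclusive.

This comparison has not been evaluated against other checks, and it can reveal disagreement without showing which fit is right. Conflicting or inconclusive verdicts will be reported as unresolved. A consistent verdict will be retested on the reserved loci. We will claim introgression only if support holds throughout, including with all nine sedges.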